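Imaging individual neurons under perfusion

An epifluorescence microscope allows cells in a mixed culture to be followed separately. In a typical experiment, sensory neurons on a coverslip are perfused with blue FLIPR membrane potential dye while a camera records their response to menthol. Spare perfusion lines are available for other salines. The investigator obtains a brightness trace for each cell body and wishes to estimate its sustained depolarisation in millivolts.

Calibrate with potassium steps and the Nernst relation. The result can lie within about 10% of voltage clamp, provided that K⁺ dominates the potential during the steps. Even HEK cells may fail this condition, and the accuracy in neurons is not established.

1. Record baseline fluorescence, F0, in 5 mM K⁺. Subtract a nearby cell-free region from this and every later reading.
2. Perfuse 15, 25, 50, 80 and 120 mM K⁺, exchanging Na⁺ for K⁺. Every reservoir must contain the same dye and quencher concentrations.
3. Allow about 30 seconds before measuring each plateau, F. The dye takes several seconds to respond.
4. Regress ln(F/F0) on ln(K/5 mM) with an intercept, and inspect for curvature. Exclude anything at or below 10 mM, where cells depart from Nernst behaviour. The dye's apparent charge, z, is the negative of the slope. Repeat for every preparation.
5. Judge z against −0.7, as described below.
6. Convert accepted recordings with ΔV = (25.4 mV/|z|) × ln(F/F0). The constant is for 22°C and is proportional to absolute temperature.

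The fifth step guards against the largest errors. With |z| at 0.6–0.7, a doubling in brightness means roughly 25–30 mV. If |z| falls well short of 0.6, the neurons may have moved through fewer millivolts than Nernst assigns, so that menthol responses are exaggerated twofold or more. Withhold that calibration until it has been tested electrically, preferably by imaging during perforated-patch voltage clamp.

If |z| is 1 or greater, suspect a compressed voltage scale and underestimated responses. This is the risk of the seemingly more complete Goldman-Hodgkin-Katz equation when its permeabilities are taken from other cells. Neither a tidy fit nor a believable resting potential rules it out.

The procedure yields changes in potential only. It supplies no absolute voltage and cannot resolve individual action potentials.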